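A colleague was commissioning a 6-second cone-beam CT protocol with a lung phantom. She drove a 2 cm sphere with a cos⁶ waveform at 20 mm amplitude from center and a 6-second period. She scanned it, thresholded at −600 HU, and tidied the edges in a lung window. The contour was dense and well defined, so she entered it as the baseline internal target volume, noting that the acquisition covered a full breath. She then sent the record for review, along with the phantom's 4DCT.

This baseline should not be approved yet. Covering a full breath does not make the full path visible. A cos⁶ target lingers at exhale, and the other positions contribute too few projection angles to form a usable image.

Nor is the loss just a thin inhale tail. For a 2 cm sphere, expect a complete envelope through 10 mm amplitude, then a sudden collapse to around 1.2 times the static volume from 15 mm onward. Here that means about 5 cc, whereas the swept volume, πd³/6 + πd²A/2 for diameter d and amplitude A, is 16.8 cc. The dense appearance is no reassurance, since a contour confined to the exhale position tends to look solid.

She should contour the 4DCT maximum intensity projection, register on the phantom body, and compare. Dice overlap near 0.8 would support a complete envelope, while roughly 0.3 to 0.5 would suggest collapse. A 60-second acquisition should confirm the full extent. Because the transition may differ between scanners, she should also measure amplitudes between 10 and 15 mm instead of interpolating.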